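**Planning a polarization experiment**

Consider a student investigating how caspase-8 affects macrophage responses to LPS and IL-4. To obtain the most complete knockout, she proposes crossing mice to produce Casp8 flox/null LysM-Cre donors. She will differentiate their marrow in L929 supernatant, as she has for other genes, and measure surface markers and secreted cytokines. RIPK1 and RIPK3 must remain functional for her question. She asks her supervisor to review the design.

The null allele, ordinarily helpful, may defeat this experiment. Early myeloid progenitors require caspase-8, so losing it through a single excision may eliminate them while undeleted neighbors populate the dish. Two floxed copies may delay complete loss to a tolerant stage.

She should use flox/flox LysM-Cre marrow and substitute 100 ng/mL recombinant M-CSF for the supernatant. Together these can yield deficient macrophages without blocking necroptosis. The mechanism remains a proposal and not every laboratory succeeds, so she should first compare yield with Cre-negative littermates and establish deletion by PCR and immunoblot.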